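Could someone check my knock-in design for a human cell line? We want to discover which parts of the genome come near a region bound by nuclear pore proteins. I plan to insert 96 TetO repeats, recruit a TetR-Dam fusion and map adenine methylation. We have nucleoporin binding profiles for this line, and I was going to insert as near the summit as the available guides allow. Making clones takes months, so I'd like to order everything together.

Best answer: Order reagents for two insertion sites. In budding yeast, using LacI-M.CviPI and 256 LacO repeats, a viewpoint within about 3 kb of a pore attachment detects several-fold to over tenfold fewer long-distance contacts than one about 6–9 kb away. Local counts remain fairly stable, so good labelling around your insertion wouldn't tell you whether it is well placed for discovery.

1. Use your binding profiles to locate the attachment and its neighbours. Measure from every candidate insertion to the nearest peak in both directions.
2. Make one line with the array within 3 kb of the attachment. Make another at the same anchor, trying about 6–9 kb from the nearest peak.
3. Use the same array and enzyme in both, with matched induction, sequencing depth and no-array controls.
4. Count local contacts separately from those beyond 30 kb or on other chromosomes, and repeat the experiment.
5. Look for reproducibly more distant contacts from the offset array alongside similar local counts. That pattern shows that placement matters in your system.
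6. Assign each set of contacts to its own insertion. In yeast the offset list is less specific, containing many pore-associated regions that unrelated viewpoints share, so extra hits shouldn't be described as partners missed at the summit.

Follow-up: Is the second line certain to give me more?

Reply: No. You can rely on the distance effect in the yeast setup above, but it isn't established for human cells, Dam or a 96-repeat array. For you, 6–9 kb is a spacing worth trying, and the paired lines are how you find out whether it helps. Make both together, and if the offset line shows the pattern in step 5, take it forward for discovery.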